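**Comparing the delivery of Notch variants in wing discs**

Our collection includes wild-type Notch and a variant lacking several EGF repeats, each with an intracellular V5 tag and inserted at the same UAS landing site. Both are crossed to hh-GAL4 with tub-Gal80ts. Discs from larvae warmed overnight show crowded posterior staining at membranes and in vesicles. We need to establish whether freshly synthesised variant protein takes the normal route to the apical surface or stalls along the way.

1. **Raise both crosses at 18 °C, then give two hours at 29 °C.** This can already produce detectable protein in single, well-separated cells. Waiting six hours or more for a convincing signal risks losing both that separation and the earliest trafficking stages.

2. **Fix one batch at once and return the others to 18 °C.** Cooling restores repression, allowing you to follow the protein from the pulse. Fix further batches after one, two and four hours.

3. **Search the posterior compartment at high magnification, through the full cell height.** Expect scattered positive cells with unlabelled neighbours. Their first signal surrounds the nucleus, so an apical view can make a successful disc look empty. Use the anterior compartment to judge background.

4. **Adjust the pulse before collecting the full series.** Shorten it if labelled cells touch, and lengthen it if there are none. Isolated cells let you assign puncta to their owner without generating clones.

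5. **Identify each location with a marker.** Early endoplasmic reticulum (ER) puncta look much like endosomes, so appearance is insufficient.

   | Chase at 18 °C | Expected location | Check |
   |---|---|---|
   | 0 h | Perinuclear ER | Calnexin |
   | 1 h | Golgi above the nucleus | Golgin84 |
   | 2 h | Whole apical membrane | Endogenously tagged Notch |
   | 4 h | Also endosomes and nucleus | Rab5, Rab7, DNA stain |

6. **Confirm that the wild type advances in order before judging the variant.** ER signal is normal at the start and suggests a defect only if it persists after the control has moved on. Nuclear V5 suggests cleavage, although target expression may be undetectable.

7. **Study membrane clearance separately.** The subapical honeycomb needs a longer pulse, so induce for about 14 hours and chase for about 28.

8. **Report only gross differences.** The schedule has a narrow, qualitative basis and cannot exclude modest changes in rate. Repeat step 4 whenever the driver, protein or Gal80ts dose changes.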